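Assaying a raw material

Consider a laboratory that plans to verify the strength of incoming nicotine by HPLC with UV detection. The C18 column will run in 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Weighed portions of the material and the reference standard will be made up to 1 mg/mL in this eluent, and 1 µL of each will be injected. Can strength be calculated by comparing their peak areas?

Yes, the ordinary comparison applies. With only 5 mM hexafluorophosphate, nicotine at this concentration gives misshapen, irreproducible peaks when as little as 1 µL is injected in methanol. Here, however, both solutions are made in the mobile phase, which keeps the peaks reproducible at that salt level. There is no reason to add salt or reduce the volume.

Overlay the usual replicate standard injections to confirm shape and area. Then multiply the standard's concentration by the ratio of sample area to standard area, and run the assay as written.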